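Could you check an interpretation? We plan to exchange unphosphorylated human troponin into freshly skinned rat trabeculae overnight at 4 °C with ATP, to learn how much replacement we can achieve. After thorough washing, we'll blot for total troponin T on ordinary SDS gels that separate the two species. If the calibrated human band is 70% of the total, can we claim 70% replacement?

A long hold with tissue enzymes always makes me ask what might be converted meanwhile. Arginine can vanish from mouse blood even on ice, probably through continuing enzyme activity. In your preparation, retained kinases probably phosphorylate incoming troponin I, which is why people needing an unphosphorylated baseline apply lambda phosphatase after exchange.

To mislead you, though, the conversion must affect what you count. Human troponin T stays human whatever phosphate the complex gains, and your blot counts total protein by species.

So yes, you can. Run the exchange as planned, without phosphatase, divide the human signal by the human and rat signals combined, and report about 70% replacement.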